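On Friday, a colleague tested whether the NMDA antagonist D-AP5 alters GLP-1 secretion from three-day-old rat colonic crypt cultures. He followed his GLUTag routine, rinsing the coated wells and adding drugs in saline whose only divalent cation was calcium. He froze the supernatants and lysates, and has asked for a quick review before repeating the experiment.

Put 1.2 mM Mg²⁺ into the rinses and drug solutions, and lower it during stimulation only if a full-length pilot shows that crypts stay attached and secrete normally. Omitting it unblocks NMDA receptors and suits GLUTag cells, but established crypts can rapidly detach despite the calcium. The smaller lysate then inflates percentage secretion, so Friday's samples may mislead. Evidence for this is slim, so count attached crypts in the same fields before and after treatment. With Mg²⁺ restored, a lack of drug effect will not rule out functional receptors.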